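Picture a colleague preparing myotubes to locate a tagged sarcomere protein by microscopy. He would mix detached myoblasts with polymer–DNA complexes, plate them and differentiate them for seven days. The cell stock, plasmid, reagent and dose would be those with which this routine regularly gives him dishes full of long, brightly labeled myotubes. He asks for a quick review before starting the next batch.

The step worth a glance is the transfection, since giving a polymer reagent to suspended myoblasts can leave few myotubes and weak expression, a problem known in C2C12 cultures. For a new or failing procedure, I would advise attached, nearly confluent cells kept well covered. His routine, though, already gives good fusion and expression with these very materials, so the problem is absent. Changing it would only make this batch harder to compare with earlier ones. He should keep his suspension protocol and proceed.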